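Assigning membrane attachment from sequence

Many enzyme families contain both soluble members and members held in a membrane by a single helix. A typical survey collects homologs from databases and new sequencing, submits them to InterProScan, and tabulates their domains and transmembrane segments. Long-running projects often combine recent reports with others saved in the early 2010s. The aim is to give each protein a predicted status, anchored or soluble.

A negative prediction counts only if the predictor demonstrably ran. Around 2013, online InterProScan could leave out helices without warning when a query was identical to a UniProt entry, an omission attributed to licensing. Domains appeared normally, and a one-residue change restored the missing predictions. Reading such reports literally makes membrane proteins look soluble.

Use InterProScan for domains, and obtain helices and signal peptides by running TMHMM and SignalP directly. Alternatively, force recalculation by switching off precalculated lookup in an installation containing both programs. As a last resort, submit a copy bearing one documented conservative substitution outside the termini, hydrophobic regions and catalytic motifs. Reserve the original for all other analyses.

The frequency of the fault is unmeasured, and other releases may be unaffected. To test yours, compare reports for a known UniProt membrane protein with and without a substitution.

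Finally, verify both termini against homologs or transcripts, and distinguish N-terminal signal peptides from anchors. Report complete, tested sequences without anchors as "predicted soluble", and archived negatives for UniProt sequences as "undetermined" until retested.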